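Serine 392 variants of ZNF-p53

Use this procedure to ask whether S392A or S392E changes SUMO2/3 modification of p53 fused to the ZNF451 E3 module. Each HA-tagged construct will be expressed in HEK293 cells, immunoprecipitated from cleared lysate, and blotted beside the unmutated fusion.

1. Do not add MG132 routinely. Although intended to preserve conjugates, 20 µM for 4 hours reduces this preparation's SUMO2/3 signal.
2. Test MG132 against vehicle on the unmutated fusion, because outcomes vary by laboratory.
3. Use both standard and hot SDS lysis, since clearing standard lysates removes any insoluble conjugates.
4. Immunoprecipitate and divide SUMO2/3 by HA to correct for recovery.
5. Adopt hot SDS if the ratio falls only with standard lysis. Process all variants identically, omitting MG132 unless it raised the ratio.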